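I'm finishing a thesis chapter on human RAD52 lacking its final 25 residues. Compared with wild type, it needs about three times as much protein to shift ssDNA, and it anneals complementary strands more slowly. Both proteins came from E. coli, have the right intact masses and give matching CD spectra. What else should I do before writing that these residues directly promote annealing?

First establish whether you are comparing the same ring form. Your checks cannot distinguish open from closed rings. Truncation can favor closed ones, which can bind ssDNA some tenfold more weakly, anneal poorly and lack RPA stimulation. Experience varies across labs, so test both preparations.

Run Resource S at pH 7.0 with 0.2–0.6 M NaCl, expecting open rings first, and confirm by electron microscopy. Reassay the open pools at equal ring concentrations. Restored activity points to control of ring opening, whereas a remaining defect warrants direct binding tests for another role.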